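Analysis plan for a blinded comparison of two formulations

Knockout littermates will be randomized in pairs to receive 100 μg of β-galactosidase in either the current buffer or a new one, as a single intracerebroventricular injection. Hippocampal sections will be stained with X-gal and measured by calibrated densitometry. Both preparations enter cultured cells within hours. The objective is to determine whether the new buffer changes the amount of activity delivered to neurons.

The natural first choice would be to compare whole-hippocampus density on the day after dosing. That would mostly compare perivascular enzyme, because neurons in the brain become positive much later than cultured cells do. Both formulations could appear to miss their target.

The primary endpoint will therefore be neuronal-layer density at 48 hours, with additional pairs collected at 96 hours. Evidence for this timing is sparse and the peak is unknown, so the later pairs will check for slower arrival. Retention after t days is 2^(−t/H), and borrowing the fibroblast half-life, H, of about nine days predicts that roughly three quarters will remain on day four.

We will measure neuronal layers, including CA3, separately from vessels, subtract untreated knockout background, and use wild-type sections as the pattern reference. Within-pair differences will be estimated at each time. Exclusively vascular staining will trigger later sampling before either formulation is judged to have failed. Immunoblots for the mature enzyme, about 20 kDa smaller than the precursor, will assess lysosomal arrival without assigning cell type.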